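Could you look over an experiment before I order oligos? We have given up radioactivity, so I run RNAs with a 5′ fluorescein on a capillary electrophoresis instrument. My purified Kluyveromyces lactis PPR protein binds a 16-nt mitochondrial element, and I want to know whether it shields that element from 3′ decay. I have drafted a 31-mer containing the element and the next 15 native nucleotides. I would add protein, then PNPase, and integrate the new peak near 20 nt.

First, remove those 15 nucleotides, so that the RNA ends 0–1 nt after the element. PNPase is processive, and once it has engaged a tail it may push your protein off and digest the site. About 8 nt can be enough. Your new peak could therefore be missing despite real binding, whichever instrument you use.

1. Order the short RNA with a 3′ hydroxyl and 0–2 nt upstream, keeping the dye at the 5′ end. If the element has a longer native version, use all of it. Allow roughly one nucleotide per repeat, bearing in mind that searches can miss fungal repeats.
2. Start with trace RNA and about 1 µg protein in 15 µL, held on ice for 20 minutes.
3. Digest with 0.2 µg PNPase for 30 minutes at 25°C, with magnesium and phosphate at 2 mM each.
4. Stop the reactions, denature them and run them with an internal standard to correct for injection differences.
5. Divide the corrected full-length peak area by that of a sample given protein but no PNPase. This allows for nucleases in your preparation. Expect no shorter protected peak, and perhaps only partial survival.
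6. Confirm that the RNA is degraded when BSA replaces your protein, that more protein saves more RNA, and that a nonbinding oligo of similar length and composition is lost.
7. If nothing survives, run a gel shift on that exact labelled oligo before abandoning the element.

To locate the boundary later, try yeast Dis3 on a separate RNA with about 9 nt upstream and 12 nt downstream. Your element should give 9 + 16 + 3–5, or 28–30 nt.

This advice rests on qualitative evidence from one protein, and other labs have had mixed results. Run your 31-mer alongside the short RNA once to see whether the tail matters for yours.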